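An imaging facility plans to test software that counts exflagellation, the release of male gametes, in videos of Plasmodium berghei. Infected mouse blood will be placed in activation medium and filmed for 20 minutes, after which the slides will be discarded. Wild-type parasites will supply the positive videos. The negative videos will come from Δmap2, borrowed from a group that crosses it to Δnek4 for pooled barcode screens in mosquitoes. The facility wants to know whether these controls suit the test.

Question 1. In what kind of experiment is Δmap2 a poor choice?

It is a poor female donor for knockout pools crossed to male-only Δnek4 in Anopheles coluzzii. Its barcode is stable in mouse blood, but in oocysts and salivary gland sporozoites it comes in under the expected half of reads and varies widely. Such screens should use Δhap2 and confirm the donor's share in mosquitoes before expanding.

Question 2. Does that problem reach the facility's measurement?

It does not. The videos record male gamete release, which happens before fertilization, and the slides are thrown away after 20 minutes. No oocysts, sporozoites or barcode reads contribute to the result. The only property required of Δmap2 is its failure to release male gametes, and it remains a valid control for that.

Question 3. How should the test be run?

Activate and film both lines under identical conditions, then compare the software's calls with counts made by eye. Use wild type as the positive control and keep Δmap2 as the negative.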